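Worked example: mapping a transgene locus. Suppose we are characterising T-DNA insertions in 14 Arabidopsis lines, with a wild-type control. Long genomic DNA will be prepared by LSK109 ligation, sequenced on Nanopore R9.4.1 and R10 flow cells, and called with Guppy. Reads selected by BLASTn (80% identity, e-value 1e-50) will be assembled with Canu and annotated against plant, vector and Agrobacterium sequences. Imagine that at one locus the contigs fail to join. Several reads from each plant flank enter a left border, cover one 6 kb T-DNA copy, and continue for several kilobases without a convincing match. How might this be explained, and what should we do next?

I notice that both flanks enter a left border, which suggests two T-DNAs facing each other, joined at their right borders. But why would neither set of reads show the second copy?

I'll follow one molecule. Through extraction, ligation and waiting on the flow cell, it is a stable duplex. Then the motor feeds one strand through the pore at roughly 400 bases per second. The flank passes, followed by about fifteen seconds of T-DNA, all read normally. That first copy now hangs single-stranded beneath the membrane. As the inverted copy emerges, it meets its own complement and zips into a hairpin, which can pull on the strand and disturb its speed and current. Guppy is now interpreting signal unlike that of ordinary DNA, and the calls can fall below 80% identity. A molecule arriving from the other flank suffers the same fate at the same junction, so Canu finds no usable overlap.

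Could the tails instead be real filler or rearranged DNA? Kilobases of plant, vector or Agrobacterium sequence should match my references. Truly foreign DNA remains possible, but it would give normal-quality tails that agree between reads, and it would not explain the symmetry so naturally.

My likeliest reading is an inverted repeat of roughly 12 kb, arranged LB–RB/RB–LB, with the unmatched tails being the miscalled second copy. I would first look in the unfiltered reads for a drop in quality and a change in translocation speed at the junction, then align the tails permissively to the reversed T-DNA. More of the same sequencing is unlikely to help, and R10 is not a dependable cure. I would confirm the structure by Southern blot with digests predicting diagnostic junction and whole-insert sizes, and verify both plant junctions by PCR. PCR across the central palindrome may fail even if the model is right.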